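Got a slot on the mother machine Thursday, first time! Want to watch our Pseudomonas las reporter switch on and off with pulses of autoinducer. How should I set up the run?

I'd use a lasI mutant with destabilized GFP, since native signal and stable GFP both obscure switching off. Even GFP(ASV) can linger for hours, so allow about a day per cycle. Keep chromosomal lasR, because plasmid Plac-lasR may supply too little receptor. A nonmotile background helps cells stay put.

Passivate with BSA, load concentrated, uninduced exponential cells, and flow pH 7 buffered medium at about 5 to 10 µL/min at 37 °C. After three hours of baseline, try six hours of fresh 3O-C12-HSL and sixteen off, twice if possible, matching solvent throughout. Image phase every three minutes and GFP every ten.

Switch close to the chip, with a red tracer dye to time arrival. PDMS can absorb and release the signal, so lower the dose or lengthen washes if switching off drags.

Receptor supply, timing and sensitivity vary between setups, so before Thursday, try log-spaced doses from 1 nM to at least 10 µM, pick the lowest that saturates, and time the fade after washout. Test loading and low-density induction too, because lasB can respond poorly during fast growth. Bring a spare chip and prewarm media to limit bubbles.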